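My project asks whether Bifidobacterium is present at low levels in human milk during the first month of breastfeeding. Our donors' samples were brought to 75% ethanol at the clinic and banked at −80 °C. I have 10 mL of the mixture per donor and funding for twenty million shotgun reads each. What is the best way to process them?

Try host depletion first, because human DNA would swamp a total extract, and ethanol does not necessarily stop selective lysis from working. Spin down 4 mL at 16,000 × g, remove the supernatant fully, resuspend in 200 µL of PBS, and follow HostZERO, leaving bead beating until after depletion. Tolerance is unproven for your organism, so compare depleted and undepleted portions of control milk, both unspiked and spiked before preservation. Proceed if Bifidobacterium reads per million rise distinctly above background. Read the results against sequenced kit blanks, as extra Pseudomonadaceae may simply be contamination.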